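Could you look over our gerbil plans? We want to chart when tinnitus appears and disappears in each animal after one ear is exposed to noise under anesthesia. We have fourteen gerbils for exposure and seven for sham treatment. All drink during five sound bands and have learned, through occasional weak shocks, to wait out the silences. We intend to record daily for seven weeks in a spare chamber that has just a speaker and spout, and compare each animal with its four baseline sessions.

Those charts would probably show tinnitus appearing in animals that never had it. Your spare chamber cannot punish silent licking, so the habit of waiting will erode in shams too.

Stay in the training chamber and retain each gerbil's shock level and intermittent schedule for all seven weeks. The schedule should spare the first two seconds of silence and at least half of silent licks, delivering at most two shocks per preceding band and ten per session. If yours differs, adjust it now and repeat the baselines. Such restrained punishment can stabilize controls and still let tinnitus-like licking through.

Plot licks per silent trial by preceding band against each animal's upper baseline limit. Consistent elevation in any band over weeks five to seven counts as lasting. Dips could mean remission or relearning.

If you must use the spare chamber, test only two or three times, far apart, against the range of same-day shams.

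The evidence comes from rats exposed awake in both ears, so your incidence may differ. Check first that unexposed gerbils remain stable.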